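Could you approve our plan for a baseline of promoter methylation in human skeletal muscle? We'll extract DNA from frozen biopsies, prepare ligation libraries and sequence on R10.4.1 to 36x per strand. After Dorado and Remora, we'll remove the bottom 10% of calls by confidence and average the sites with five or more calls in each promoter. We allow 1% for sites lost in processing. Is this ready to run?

Look at the point where a fixed rule decides which observations ever reach the analysis. Rules suited to typical cases can shut out a whole unusual class, and the output gives no hint of it. In protein mass spectrometry, a search allowing only two uncut sites per peptide never scores many of the long fragments from a rapid digest, so digestion looks more complete than it was.

Your confidence cutoff is such a rule, and some CpGs probably fail it on almost every read. They are common in promoters and seem to be mostly unmethylated. Averaging what remains could make a promoter with a mix of methylated and unmethylated sites look more methylated than it is.

Change the allowance before you start. Discarding 10% of calls can leave about 10% of island sites short of five, even while mean coverage looks ample. Use that as a provisional budget and run one biopsy first. With a single genome-wide threshold, save total calls N and passing calls V at every site. Count sites with N ≥ 5 but V < 5 as a fraction of all sites in islands, CpG-rich promoters and CpG-poor promoters, listing those with N < 5 separately. If your promoters suffer, try a looser threshold or another caller, and check the recovered sites against bisulfite data.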